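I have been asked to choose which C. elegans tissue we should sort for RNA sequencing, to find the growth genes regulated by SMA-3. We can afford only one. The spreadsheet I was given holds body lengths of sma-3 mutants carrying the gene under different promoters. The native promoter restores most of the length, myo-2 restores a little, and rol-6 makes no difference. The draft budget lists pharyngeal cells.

Approving the pharynx now would exclude the hypodermis on what may be a false negative, and we could miss the targets we want. Collagen promoters such as rol-6 and dpy-7 can express in hypodermis without restoring length through a Smad. Their molt-linked cycling is a possible, untested reason.

Two additions matter most: an elt-3 construct, and a test of rol-6 together with pharyngeal expression. Here is my order of work.

1. I will confirm that our allele is null, because missense protein could interfere.
2. I will use one cassette throughout, validated under the native promoter. It should retain small introns, lack large ones that might hold enhancers, and carry only a tag that preserves function.
3. I will test elt-3 and rol-6 separately, and myo-2 with marg-1 to cover pharyngeal muscle and marginal cells. Then I will co-inject each hypodermal plasmid with that pair.
4. I will keep several lines per mix and pick fluorescent larvae, since picking adults invites size bias.
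5. I will measure synchronized worms at 20°C, 96 hours after egg laying and again near 120 hours, when all are laying. Rescued worms mature earlier, which inflates the first reading.
6. I will compute each line's percentage gain, 100 × (transgenic mean / non-transgenic sibling mean − 1), and set it against native rescue.
7. I will check any rescuing pharyngeal promoter for hypodermal leakage, using long reporter exposures and confirming that it cannot rescue a dpy-7 mutant when driving dpy-7.

If elt-3 rescues even partly, or rol-6 adds to the pharyngeal gain, the hypodermis is a serious candidate for sorting. That would show it can contribute, without proving it is normally required. Labs disagree about these promoters, so my own matched comparison must settle the ranking before we spend the budget.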